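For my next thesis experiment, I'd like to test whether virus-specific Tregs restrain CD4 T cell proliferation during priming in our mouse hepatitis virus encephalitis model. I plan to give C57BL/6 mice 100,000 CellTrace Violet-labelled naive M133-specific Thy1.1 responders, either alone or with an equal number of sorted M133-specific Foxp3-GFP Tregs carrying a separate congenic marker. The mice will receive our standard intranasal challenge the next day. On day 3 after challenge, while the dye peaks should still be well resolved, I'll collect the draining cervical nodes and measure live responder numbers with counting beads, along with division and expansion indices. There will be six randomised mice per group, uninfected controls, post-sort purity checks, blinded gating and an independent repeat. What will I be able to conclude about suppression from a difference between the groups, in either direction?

The responders in a cervical node on day 3 will include recent arrivals that haven't divided, cells held there by antigen, and cells that have divided several times and are becoming ready to leave. Activated cells initially lose responsiveness to the exit signal S1P, then regain it after several divisions. So the cells most likely to be missing from your tube are the ones that proliferated most, and Tregs may change how many go missing.

Suppose the Tregs delay that departure. You could recover more responders, with more in the late peaks, even though proliferation was unchanged or somewhat reduced. If they instead shorten contacts with dendritic cells and let responders leave sooner, you could see fewer cells and lower indices without a matching loss of division. Day 3 may be early enough that little exit has happened, but well resolved peaks don't establish that, since cells can leave within the dye's range. Beads count only what remains, and both indices are calculated from those same cells, so agreement among the three is less reassuring than it looks. Preferential death of divided cells could also lower all three.

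You are also doubling the number of cells that recognise M133. At these numbers, competition for peptide could slow the responders whether or not the extra cells are regulatory. I'm much less worried about Tregs being mistaken for responders, because your congenic markers separate them, and the uninfected mice cover division unrelated to infection.

As it stands, then, a decrease would show that adding Tregs reduces responder accumulation in the node. Suppression would be my favoured explanation if the peaks also shifted towards fewer divisions, but an increase would not show enhancement or exclude suppression.

I'd run it with two additions. Repeat both groups with FTY720, started about a day and a half after challenge, to allow initial recruitment and then block exit. Under that same treatment, include a group given conventional M133 cells in place of Tregs. If responders still divide less with Tregs than in either comparison group, you can be fairly confident that Tregs restrain their expansion during priming, although death may contribute. If the difference vanishes or reverses with the drug, trafficking probably shaped the original result.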